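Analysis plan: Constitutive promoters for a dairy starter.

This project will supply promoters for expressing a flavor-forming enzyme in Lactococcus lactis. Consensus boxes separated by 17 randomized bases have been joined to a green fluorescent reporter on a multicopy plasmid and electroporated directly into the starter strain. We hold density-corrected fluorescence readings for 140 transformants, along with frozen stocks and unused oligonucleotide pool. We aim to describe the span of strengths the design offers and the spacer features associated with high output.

The primary analysis will establish whether the transformants represent the pool. Very strong promoters can prevent colony formation, removing most of a library while leaving a believable distribution. Evidence for this comes from a single E. coli system, so we will measure the loss in Lactococcus directly.

1. We will rebuild the library beside two controls, one with a suboptimal 15 bp spacer and one carrying the randomized region without promoter boxes. Each will have three independent assemblies, with matched DNA amounts and the same competent cell preparation.

2. Survival will be estimated as library colonies divided by control colonies, separately for each control. A deficit exceeding the variation among assemblies will suggest selection. Reading more transformants cannot replace this step, because lethal variants are absent from every plate.

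3. We will sequence 48 clones per library. Motif frequencies will be compared with the promoterless control, which exposes synthesis bias, and with the chance value of 1/4^k for k specified bases at one position. A comparison of bright and dim clones alone would overlook anything enriched in both.

4. We will remake the library with weaker translation, recloning the current best promoter as a reference. If promoters that beat it appear only then, protein burden was limiting. If none appear, the maximum remains unknown, since transcription or the RNA itself may be harmful.

5. Each enriched motif will be fixed in an otherwise random library, and its output compared with the original. We will not recommend a motif because it is common, as it may have preserved its carriers by weakening their promoters.

If yield and composition match the controls, we will apply ordinary sampling statistics. Otherwise, our highest value will be reported as a lower bound, the strongest recoverable in this construct. Should the full span be needed, we will try a single-copy version, accepting this unproven remedy only if yield and composition approach the controls.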